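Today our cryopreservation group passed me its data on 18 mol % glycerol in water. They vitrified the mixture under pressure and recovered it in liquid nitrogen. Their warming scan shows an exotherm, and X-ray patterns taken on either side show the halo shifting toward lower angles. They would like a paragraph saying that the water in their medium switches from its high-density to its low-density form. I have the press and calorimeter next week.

I can't write that yet. A glass dominated by glycerol could give the same heat and shift simply by becoming mobile and recovering from compression. My central question is whether the dense and expanded materials have two different glass transitions or share one.

I'll start with water, several intermediate mixtures, their medium, and a more concentrated reference. Polyamorphism is thought to fade around 10–15 mol % glycerol, which makes me suspect relaxation. Reports are mixed and preparation matters, however, so I need to locate the boundary myself.

Pressure annealing should make the dense state's transition visible. I'll try warming to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa, and quenching. In the calorimeter I'll stop just after the first exotherm, short of crystallization, anneal near 128 K for 30 minutes, cool, and heat again. These settings come from LiCl and may need adjusting.

The magnified first scan deserves most of my attention. A separate, lower glass transition ahead of the exotherm would support polyamorphism. If it is gone, and both scans share a large step resembling the concentrated reference, I'll favor relaxation. A large step in the second scan alone could occur either way.

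Next I'll use heating rates q from 10 to 50 K/min and fit ln q = constant − E/(R·Tg), where Tg is the onset and R is the gas constant. My rough guides for the activation energy E are 20–40 kJ/mol for water-like glass and 60–90 kJ/mol for solute-dominated glass.

I'll also follow the halo at roughly 2 K intervals. A jump with two coexisting halos would point to a transition, and a steady slide over about 10 K to relaxation. Overlapping broad halos can look like a slide, so the calorimetry has to concur.

If relaxation wins, my paragraph will describe a densified glass relaxing continuously toward its ambient-pressure structure, without calling the product low-density amorphous ice.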